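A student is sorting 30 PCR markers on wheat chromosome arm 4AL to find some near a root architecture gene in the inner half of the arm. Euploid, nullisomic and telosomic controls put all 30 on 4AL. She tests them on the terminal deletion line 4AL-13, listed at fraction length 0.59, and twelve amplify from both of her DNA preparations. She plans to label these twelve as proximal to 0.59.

All twelve calls rest on retention by a single line whose structure was judged by banding.

**1. Why is that insufficient?**

A broken chromosome can carry a reattached distal fragment too small to see, and 4AL-13 does carry one. Markers on it amplify just like proximal markers. A second DNA preparation contains the same fragment, and one distal control marker will usually miss it.

**2. What should she run next?**

She should add at least two independent lines with more distal breakpoints, one just beyond 0.59, or the whole series for an important gene. A marker is proximal only if 4AL-13 and all these less deleted lines retain it. She should let the marker patterns establish the order of the lines, since published fraction lengths are provisional.

**3. What if a marker amplifies in 4AL-13 but fails in less deleted lines?**

She should suspect the fragment and place the marker using the other lines. An isolated exception needs retesting, while many sharing one pattern deserve their own bin. Before choosing flanking markers, she should check their positions against the genome assembly.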